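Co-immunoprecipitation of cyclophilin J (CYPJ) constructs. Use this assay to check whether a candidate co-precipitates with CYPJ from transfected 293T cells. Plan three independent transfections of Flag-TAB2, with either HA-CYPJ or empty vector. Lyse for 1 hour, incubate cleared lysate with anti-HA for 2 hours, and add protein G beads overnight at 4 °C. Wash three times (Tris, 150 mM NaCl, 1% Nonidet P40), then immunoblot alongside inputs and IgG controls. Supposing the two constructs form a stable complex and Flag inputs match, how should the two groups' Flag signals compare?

Anti-HA captures HA-CYPJ on the protein G beads, and Flag-TAB2 is recovered with it if the complex survives lysis and washing. A stable complex should tolerate overnight incubation at 4 °C and three washes in 150 mM NaCl with 1% Nonidet P40. Empty-vector lysate contains the same amount of Flag-TAB2 but no HA bait, so it reveals only sticking to the antibody or beads. The IgG control checks for nonspecific recovery when both proteins are present.

Overexpression can drive an association that would not occur at natural abundance. That would matter for a claim about the endogenous proteins, but this assay asks whether the tagged constructs co-precipitate in transfected cells, and their complex is given, so the prediction is unaffected.

In all three transfections, expect a clear Flag-TAB2 band in the anti-HA precipitate from HA-CYPJ cells, and little or none in the empty-vector precipitate or IgG controls, despite equal Flag signals in the inputs.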